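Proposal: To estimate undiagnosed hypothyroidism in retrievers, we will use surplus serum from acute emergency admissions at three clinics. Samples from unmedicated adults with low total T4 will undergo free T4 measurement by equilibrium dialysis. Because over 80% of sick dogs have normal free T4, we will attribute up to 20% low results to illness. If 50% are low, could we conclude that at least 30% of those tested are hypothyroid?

Review: This calculation subtracts a background measured in one population from a signal measured in a narrower one. A background diluted by individuals who rarely give the signal will be too small, and whatever it fails to remove looks like a discovery.

Your 20% is diluted by dogs with normal total T4, none of which you will assay. Among sick euthyroid dogs with low total T4, free T4 is normal in 41% to 97%, leaving a background of roughly 3% to 59%. A finding of 50% could thus mean substantial hypothyroidism or none.

That spread reflects unresolved disagreement between laboratories, so check your own. Obtain its results for similarly ill euthyroid dogs with low total T4, and have all three clinics use that laboratory and kit, since measurement conditions can greatly alter the proportion. Above all, replace the subtraction with follow-up. Budget for repeat total and free T4 after recovery, two to four weeks after discharge, and investigate for hypothyroidism the dogs whose values remain low.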